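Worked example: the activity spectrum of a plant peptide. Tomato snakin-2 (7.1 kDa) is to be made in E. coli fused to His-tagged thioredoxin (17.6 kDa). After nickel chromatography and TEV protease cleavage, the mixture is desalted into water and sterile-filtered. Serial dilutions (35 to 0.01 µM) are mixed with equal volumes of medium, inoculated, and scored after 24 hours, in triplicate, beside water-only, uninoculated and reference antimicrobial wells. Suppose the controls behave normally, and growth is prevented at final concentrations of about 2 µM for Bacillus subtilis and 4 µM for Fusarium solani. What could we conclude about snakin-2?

Broth dilution was developed for pure, stable compounds at known concentrations, so the first question is whether your mixture behaves like one. It also contains thioredoxin, TEV protease and possibly uncleaved fusion, none of which the water control covers. At the endpoints, thioredoxin would be roughly 35–70 µg/mL, with much less protease. Neither is expected to stop both a bacterium and a fungus at those levels. Imidazole carryover is also an unlikely cause: even if desalting left 5% of a 250 mM eluate, dilution to the endpoints would leave only around 1 mM.

The method also assumes that the nominal concentration is the active one. Snakin-2 is cationic and needs six disulfides, so incomplete cleavage, misfolding and adsorption to filters or plastic could all reduce the active amount. These could shift the numbers severalfold, but would generally understate potency and would not create inhibition.

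Finally, a filamentous fungus grows more slowly than the bacteria for which overnight readings were designed. Normal growth in your water wells makes the comparison valid, although a clear well at 24 hours could reflect delayed germination.

You can reasonably conclude that the recombinant snakin-2 preparation inhibits both organisms, with 24-hour MICs of about 2 µM for B. subtilis and 4 µM for F. solani, and that snakin-2 is very probably responsible. Report these as nominal concentrations in the cleavage mixture, without claiming killing or a meaningful twofold difference between species. An identically processed thioredoxin and TEV sample would confirm the attribution.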